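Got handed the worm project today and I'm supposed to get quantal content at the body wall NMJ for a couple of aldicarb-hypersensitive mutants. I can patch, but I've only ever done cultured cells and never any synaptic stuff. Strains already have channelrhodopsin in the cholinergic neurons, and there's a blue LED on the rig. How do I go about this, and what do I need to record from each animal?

You need light-evoked currents and minis from the same voltage-clamped muscle. Quantal content is evoked charge divided by mean cholinergic mini charge.

Grow worms in the dark on OP50 containing about 100 µM all-trans retinal, which channelrhodopsin needs. Learn the Richmond and Jorgensen dissection on controls, allowing a few weeks. Glue a young adult to a Sylgard coverslip, cut dorsally, remove the viscera, glue back the flap, and apply about 0.4 mg/mL collagenase for 15 seconds. Patch ventral muscles anterior to the vulva with 4 to 6 megohm pipettes.

Use standard worm saline at roughly 340 mOsm with 1 mM calcium, since 5 mM can mask increased release. GABA minis are also inward with the usual high-chloride internal, so use a gluconate internal and hold at the chloride reversal, around -60 mV.

Record a minute of minis before any blue light, then five 5 to 10 ms flashes at fixed, saturating intensity, 30 seconds apart. Finish with minis at 0 mV, because reduced GABA transmission also causes aldicarb hypersensitivity. Log capacitance, leak and series resistance, and aim for 10 to 15 animals per genotype, interleaved with the parent strain and a few no-retinal controls.

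If mini size differs, puff acetylcholine to test muscle sensitivity. For trains, electrical stimulation of the ventral cord is better because channelrhodopsin desensitizes.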